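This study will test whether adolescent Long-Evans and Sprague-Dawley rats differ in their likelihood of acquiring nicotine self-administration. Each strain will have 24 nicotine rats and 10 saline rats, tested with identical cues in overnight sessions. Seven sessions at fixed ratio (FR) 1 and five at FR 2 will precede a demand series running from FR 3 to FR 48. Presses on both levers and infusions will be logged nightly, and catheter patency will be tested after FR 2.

Entry to the demand series will depend on intake and patency alone. Rats can obtain ample cheap nicotine while pressing both levers, so requiring an early preference could inflate the strain difference.

From session three, each rat's rolling three-session infusion mean will be compared with its strain's concurrent saline limit. This is the upper 95% confidence limit, mean + t × SD/√n, with t = 2.262 for ten controls.

Rats above the limit with at least a 2:1 active to inactive ratio by the end of FR 2 will be early acquirers. Those meeting only intake will continue, becoming late acquirers if they average 2:1 across three consecutive demand sessions. Intake will not be retested, as it declines with price. Both classes will contribute demand data. Catheter failures will be excluded, and all remaining rats will be non-acquirers.

We will report proportions after FR 1, after FR 2, and with late acquirers included, without treating a nonsignificant gap as equivalence. Because this approach has had little validation, we will also estimate demand without late acquirers and score saline rats for false positives.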